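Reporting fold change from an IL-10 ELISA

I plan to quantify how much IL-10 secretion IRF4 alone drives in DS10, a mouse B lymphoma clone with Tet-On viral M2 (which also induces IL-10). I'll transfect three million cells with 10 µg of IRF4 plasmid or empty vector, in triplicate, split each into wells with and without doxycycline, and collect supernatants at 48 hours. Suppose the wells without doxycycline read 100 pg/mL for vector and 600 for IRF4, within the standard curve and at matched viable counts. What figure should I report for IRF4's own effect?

Your relevant comparison is between the two sets of wells without doxycycline, where IRF4 gives 600 pg/mL against 100 for vector. The main thing to weigh is whether leaky M2 expression contributes to that difference.

Both sets come from the same clone, so they should share any leak. If its contribution is additive, it can account for at most the 100 pg/mL baseline and cannot explain the extra 500. For example, if half the baseline came from M2, removing it would give 550 over 50, so your ratio would be conservative. To overturn the interpretation, trace M2 would have to be a necessary partner for IRF4 while doing little by itself. That is possible, but Tet-On leak is typically a small fraction of induced expression, roughly a few percent or less, and IRF4 is a transcription factor that can act on the IL-10 locus downstream of M2 signalling. Strong dependence on leak is therefore unlikely. Your vector wells with doxycycline will show how far the baseline sits below full induction, and the parental line would settle it if you needed a strict claim of M2 independence.

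I also considered whether uptake over 48 hours could distort the ratio. Your readings correspond to roughly 3 and 16 pM of IL-10 dimer, probably below receptor saturation, so any consumption should remove a broadly similar fraction from each. Both readings are within the standard curve and viable counts match, leaving little reason to suspect assay saturation or cell number.

Report a sixfold increase in secreted IL-10 with IRF4 over empty vector, without doxycycline, at 48 hours. Give the concentrations too, 600 versus 100 pg/mL, an increase of 500 pg/mL, with the variation across your three transfections. This is the effect on the whole transfected culture, so it needs no correction for transfection efficiency or the doxycycline wells.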